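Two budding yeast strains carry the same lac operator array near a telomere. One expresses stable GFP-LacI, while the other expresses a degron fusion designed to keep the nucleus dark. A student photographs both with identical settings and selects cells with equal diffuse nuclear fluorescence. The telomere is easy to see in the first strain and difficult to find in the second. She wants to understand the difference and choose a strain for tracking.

**Question 1. Why does equal background fail to guarantee equal spots?**

Background reports free protein, whereas occupancy also depends on how quickly bound protein is lost. Degradation acts as an extra off-rate, giving Kd,app = (koff + kdeg)/kon, where the constants describe dissociation, degradation and association. If kdeg were nine times koff, half-filling the array would require ten times as much free protein. Slowly dissociating binders such as LacI suffer most.

**Question 2. Would a longer exposure solve the problem?**

It would be costly. Unsaturated spots can be around 15 times dimmer with a degron. When background shot noise dominates, the required exposure grows with the square of that factor, to over 200-fold.

**Question 3. What should she do?**

She should express stable protein from a weak promoter, plot background-subtracted spot intensity against background across expression levels, and take the lowest level near the plateau. Plotting the degron strain separately will reveal its actual penalty. That check matters because the rough figure comes from one degron, which may also impair binding directly.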